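Identical conditions give a head start to whichever candidate has its optimum nearest them. I met this twice in today's reading.

New RNA-making enzymes are usually screened in the mildly alkaline buffer developed for the standard enzyme, T7. Some peak sharply in mild acid, so the screen understates their output and useful enzymes get discarded.

Certain sensors detect a molecule through the refolding of a DNA strand that binds it. Their signal can vanish at one temperature although binding continues, probably because temperature alters the strand's starting shape. The chemistry differs, but in both cases one setting makes a capable candidate look poor.

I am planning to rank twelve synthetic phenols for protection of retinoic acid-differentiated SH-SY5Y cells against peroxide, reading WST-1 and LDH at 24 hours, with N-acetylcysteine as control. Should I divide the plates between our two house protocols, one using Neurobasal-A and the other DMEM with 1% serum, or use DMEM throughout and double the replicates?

My phenols correspond to the enzymes and strands, and the medium to the pH or temperature. More replicates could simply make an underestimate more precise. The analogies can't tell me which medium to prefer, but low-serum DMEM is known to hide carnosic acid protection that shows in Neurobasal without pretreatment. Nobody knows why, or how many compounds behave so. N-acetylcysteine works in both and would miss the problem.

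I'll divide the plates, moving half into serum-free Neurobasal-A with 0.4% antioxidant-free B27 the day before dosing. Peroxide injures more severely there, so I'll find doses giving matched damage. I'll include 5 µM carnosic acid and test the compound-by-medium interaction before ranking.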